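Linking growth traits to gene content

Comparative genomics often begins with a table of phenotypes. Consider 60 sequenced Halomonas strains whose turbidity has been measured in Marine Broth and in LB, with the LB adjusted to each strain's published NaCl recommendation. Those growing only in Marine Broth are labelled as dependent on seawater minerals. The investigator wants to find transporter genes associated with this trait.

The labels must be verified before any genes are compared. A salt recommendation holds for the medium in which it was obtained, and Halomonas frequently requires more NaCl in LB. Among failures listed at 2–5%, something like three in four may need only additional salt. An association analysis would then be explaining a trait that most of the group does not have.

Retest the negative strains in unsupplemented LB at 80 g total NaCl per litre, and at 20 g as a fallback. Use 28 °C or 37 °C, whichever is closer to the recommended temperature, with a Marine Broth viability control. Allow 14 days from frozen stock and verify growth by subculture.

Remove the mineral label from every strain that grows. Describe those failing at the published, 2% and 8% levels simply as not growing in the LB conditions tested. They count as mineral dependent only when adding a mineral restores growth. Do not fill gaps from 16S relatives, which predict performance poorly. Proceed to gene associations only if enough confirmed strains remain.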